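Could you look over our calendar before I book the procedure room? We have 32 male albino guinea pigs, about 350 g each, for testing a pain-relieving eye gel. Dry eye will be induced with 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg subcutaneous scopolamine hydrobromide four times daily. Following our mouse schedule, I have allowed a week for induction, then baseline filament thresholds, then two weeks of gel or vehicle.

Book five weeks. These corneas become almost insensitive around day 10, often with edema and sometimes ulcers, then turn hypersensitive by day 21 under the same dosing. Your calendar would mix the gel's effect with that reversal.

Before induction, record thresholds, set aside saline controls, and arrange veterinary monitoring with humane endpoints. Do not assign treatments or abandon the model because of early numbness.

On day 21, count spontaneous blinks and measure eyelid opening first. Then shorten the filament from 60 mm in 5 mm steps until two of three touches provoke blinking. Expect roughly 50 mm, against 25–30 mm in controls. Randomize animals that are more sensitive than controls, still have staining and low tears, and are largely free of edema and ulcers. The timing comes from one laboratory, so let these criteria decide, and review welfare and retest any animal that misses them.

Give gel or vehicle on days 22–35 while continuing both inducing agents. Compare groups on the same days, confirm that vehicle animals stay hypersensitive, and credit the gel only if thresholds approach normal without worsening corneas.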